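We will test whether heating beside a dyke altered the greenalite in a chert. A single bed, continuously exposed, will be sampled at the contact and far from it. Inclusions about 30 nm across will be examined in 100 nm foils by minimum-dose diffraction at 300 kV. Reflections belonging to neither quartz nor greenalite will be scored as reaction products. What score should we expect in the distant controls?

Differences between beds often confound such comparisons, but following one exposed bed avoids that. The scoring, however, assumes that two superimposed crystals give just the sum of their patterns. In fact a beam deflected by one can be deflected again by the other, landing where neither predicts. Greenalite enclosed in quartz will produce such spots without any heating. Expect controls to score above zero, by an amount that varies with orientation, which could suggest alteration far from the dyke or obscure a real gradient.

These spots disappear when the quartz is amorphized, and at your voltage the beam does that before it destroys greenalite, a selectivity that remains unexplained. Reaction products may not share that resistance, so test spare inclusions from both sites, and use low-dose nanobeam diffraction on grains spanning a thinner foil for any phase that fades as fast as quartz. Otherwise, record each target, irradiate the complete selected area without fully focusing, and stop when quartz is reduced to a halo near 4 Å. Record again at identical tilt and score only persistent reflections. Newly appearing ones, such as magnetite's at 2.97 and 2.53 Å, suggest beam damage. Confirm surviving greenalite edge-on by its roughly 23 Å superlattice as well as its 7.2 Å basal spacing.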